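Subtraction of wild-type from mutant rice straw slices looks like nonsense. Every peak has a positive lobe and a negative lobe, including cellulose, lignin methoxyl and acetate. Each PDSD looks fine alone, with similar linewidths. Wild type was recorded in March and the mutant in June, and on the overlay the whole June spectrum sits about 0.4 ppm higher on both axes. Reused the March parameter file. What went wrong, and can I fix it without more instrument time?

This is almost certainly a referencing offset, and you can fix it by reprocessing. The field drifted between March and June, while the reused file kept the old reference. Subtracting displaced peaks gives those paired lobes.

Move June down by 0.4 ppm on both axes (SR in TopSpin). Refine on the lignin methoxyl near 56 ppm, and check that the same correction aligns acetate and cellulose C1. Process both spectra identically, extract the slices again, and scale to a cellulose peak such as 89 ppm, assuming the mutation leaves it unchanged.

Adjust in 0.02 ppm steps until the lobes are smallest, zero filling if needed. Use one correction for all slices so that real differences survive. Next time, run adamantane each session.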